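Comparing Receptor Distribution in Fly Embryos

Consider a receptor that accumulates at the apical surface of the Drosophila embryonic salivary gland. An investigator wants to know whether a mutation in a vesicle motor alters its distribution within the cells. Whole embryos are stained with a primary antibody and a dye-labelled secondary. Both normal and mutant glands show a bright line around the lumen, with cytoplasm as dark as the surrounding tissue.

These images leave the question open. Even inefficient delivery can supply the apical surface, and a cytoplasmic pool that is invisible in normal glands cannot be seen to shrink. Detection must suit the faintest compartment of interest.

To gain sensitivity, wash after the primary, postfix and reblock. Apply biotinylated secondary at 1:250 overnight at 4°C. Follow with premixed avidin and biotinylated peroxidase, each 1:100 in azide-free block, for 25 minutes, and then fluorescent tyramide at 1:50 for about 20 minutes, washing between reagents. Stop in cold buffer. The enzyme deposits many dye molecules near each bound antibody.

Tune the reaction on normal embryos until cytoplasmic signal is distinct but still rising, and hold those conditions for all genotypes. Receptor-deficient embryos and samples without primary distinguish real signal from amplified background. Assess the apical surface separately with the original stain.

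Because deposition is nonlinear, the result gives the direction of a change without a fold value. The benefit is not established for every target, so compare both stains for each new protein.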